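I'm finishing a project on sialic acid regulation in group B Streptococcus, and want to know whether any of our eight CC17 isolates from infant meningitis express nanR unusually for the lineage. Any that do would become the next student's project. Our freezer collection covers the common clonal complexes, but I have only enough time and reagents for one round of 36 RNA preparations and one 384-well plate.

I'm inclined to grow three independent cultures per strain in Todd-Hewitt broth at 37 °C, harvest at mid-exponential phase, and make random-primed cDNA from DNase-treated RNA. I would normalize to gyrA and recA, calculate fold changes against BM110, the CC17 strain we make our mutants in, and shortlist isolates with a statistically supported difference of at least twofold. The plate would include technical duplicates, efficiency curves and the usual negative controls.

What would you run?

The qPCR itself should reveal a substantial difference. Two reference genes and efficiency curves make a normalization artifact unlikely, and your no-RT controls cover residual DNA. Glucose in Todd-Hewitt may dampen sialic acid catabolism, but all strains share that condition, so it limits the scope of the result without spoiling the comparison. Three cultures may miss a borderline twofold change, which is tolerable for a shortlist.

The larger risk is that differing from BM110 only means unusual for CC17 if BM110 is typical. It is your mutant background, but nothing you describe establishes where its nanR expression falls. If it sits threefold below the lineage norm, ordinary isolates could all look like overexpressers, while a truly low isolate would look normal. Replicating BM110 would only make that misleading comparison more precise. I have no particular reason to think it is odd, but a student's project would depend on it.

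Comparing the eight with each other helps, although they all come from meningitis and could share a shift. Your design uses 27 preparations, leaving nine to broaden the baseline. Strains from other clonal complexes would say little about what is normal within this one.

I would add three unrelated CC17 strains from the freezer, preferably carriage isolates, and grow all twelve in triplicate as planned. Three genes in duplicate take 216 wells, leaving 168 for curves and controls. Then calculate each isolate's fold change against the median of the other CC17 strains, counting BM110 as just one member, and shortlist those with a statistically supported twofold difference that also stand clear of the others' spread. If the eight cluster with the added strains and only BM110 stands apart, the next student has a quirk of your laboratory strain to know about and no isolate to chase.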